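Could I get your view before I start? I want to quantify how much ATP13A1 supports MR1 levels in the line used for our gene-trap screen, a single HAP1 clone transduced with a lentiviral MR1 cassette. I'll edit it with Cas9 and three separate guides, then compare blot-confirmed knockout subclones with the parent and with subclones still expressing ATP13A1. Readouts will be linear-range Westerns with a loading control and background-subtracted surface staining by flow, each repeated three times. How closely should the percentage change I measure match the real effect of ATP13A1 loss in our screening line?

I'd expect a close match, since you have three guides, control subclones and two quantitative readouts. Could the number or position of the MR1 insertions skew it? They set baseline expression, and a clone making much more MR1 might depend on ATP13A1 to a different degree. But your knockouts and controls all inherit the same insertions, and this very line is the one you want to describe, so that would only matter when extrapolating to other cells. Your percentage should match the real effect within ordinary assay and subclone scatter. I'd go ahead, average across the guides, and report total and surface MR1 separately, each with its confidence interval.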